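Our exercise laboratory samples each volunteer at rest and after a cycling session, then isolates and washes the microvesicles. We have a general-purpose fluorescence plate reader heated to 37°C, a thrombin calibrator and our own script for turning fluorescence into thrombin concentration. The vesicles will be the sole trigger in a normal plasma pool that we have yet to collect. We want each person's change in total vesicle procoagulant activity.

The usual approach is to omit phospholipid and corn trypsin inhibitor and otherwise leave the plasma alone. This preserves the vesicles' surface and contact-pathway contributions, but can leave resting samples too weak to measure.

Consider what the reader sees. After calibration and correction for substrate depletion and inner filtering, the fluorescence slope represents free thrombin plus thrombin bound to alpha-2-macroglobulin. The bound contribution is estimated from the tail, once free thrombin has gone. Without a finished curve, that correction is missing, the peak is overestimated and the area is unavailable. An unreliable resting value then spoils the paired difference.

Curves finish late because tissue factor pathway inhibitor (TFPI) suppresses the little initiation that vesicles provide. Slow starts also repeat poorly. Adding another trigger would mask the vesicles, so we must remove the inhibition. That in turn requires plasma with very little background activation. The procedure follows.

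1. Draw the pool into low-contact-activation citrate tubes, such as Sarstedt Monovette 0.106 M, discarding the first tube.
2. Centrifuge at 2,000 g for 15 minutes at room temperature, pool, centrifuge again and store aliquots at −80°C.
3. Treat thawed plasma with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. Begin at 100 µg/mL and titrate with resting samples and blanks.
4. Mix 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin, still omitting both additives. Put identically treated plasma in calibrator wells.
5. Warm for 10 minutes, add calcium and fluorogenic substrate, and read for 90 minutes.
6. Confirm that treated blanks are flat, resting curves finish and duplicate peaks agree, aiming for a coefficient of variation around 6%.
7. Subtract each resting peak from its post-exercise partner.

The supporting evidence is limited, particularly for tubes, so complete step 6 on your own reader before committing the samples.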